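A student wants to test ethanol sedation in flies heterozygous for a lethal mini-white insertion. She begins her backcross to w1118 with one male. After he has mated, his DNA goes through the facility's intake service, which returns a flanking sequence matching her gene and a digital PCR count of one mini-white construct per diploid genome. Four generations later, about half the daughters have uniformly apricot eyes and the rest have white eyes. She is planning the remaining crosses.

She should keep crossing pigmented virgins to w1118 males, maintaining a single line.

**Question 1. When would selection by eye colour be unsafe?**

It is unsafe when the starting chromosome carries an additional marked insertion. Recombination in females can split the pair, leaving the intended allele in the paler flies. Both derivatives may be homozygous lethal, so each shade would need its own line and a junction PCR before one was chosen.

**Question 2. Which fact removes that concern here?**

Her only founder had one copy of the construct, and the flanking sequence places it in her gene. Every pigmented descendant has therefore inherited that insertion. Uniform colour agrees with this, although colour alone could not exclude a tightly linked second copy. The light apricot shade simply reflects how mini-white is expressed at that site.

**Question 3. How should she finish the experiment?**

She can pool carrier females and complete the usual backcross without extra sublines. She should then compare sedation in heterozygotes and their white-eyed siblings, matched for age and sex.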